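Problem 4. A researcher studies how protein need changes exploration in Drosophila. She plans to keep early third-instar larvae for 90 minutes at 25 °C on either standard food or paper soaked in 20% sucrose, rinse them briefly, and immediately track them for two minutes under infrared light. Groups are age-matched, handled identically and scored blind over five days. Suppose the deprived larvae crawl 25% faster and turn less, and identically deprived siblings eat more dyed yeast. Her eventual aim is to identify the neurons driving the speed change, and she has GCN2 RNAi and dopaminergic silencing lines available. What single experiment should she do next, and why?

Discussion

Start by asking what the comparison establishes. Age matching, identical handling and blind scoring over five days make developmental stage or observer bias unlikely explanations, and early third instars are not yet wandering. Rinsing may arouse larvae during a two-minute recording, but both groups receive it. The speed difference can reasonably be accepted as an effect of the pretreatment.

Next, consider whether the yeast result identifies its cause. Greater intake is consistent with protein appetite, although general hunger or thirst could also increase consumption of moist yeast. Even if the siblings do need protein, that does not show that the same need makes larvae crawl faster. One treatment can produce two effects by separate routes.

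This matters because the treatment changes more than protein. Twenty percent sucrose is about 0.6 molar, enough to impose an osmotic load as well as a large sugar stimulus. The larvae also spend 90 minutes on wet paper instead of burrowing in soft food. Either experience could carry over into faster, straighter crawling immediately afterwards. Using the genetic lines now would not settle this, since dopaminergic neurons influence locomotion, arousal and sugar responses, while GCN2 responds to stresses besides amino acid shortage. A loss of the effect would remain ambiguous.

The next experiment should therefore be a protein add-back. She should hold larvae on the same 20% sucrose paper with or without a soluble, nutritionally complete protein such as caseinate, run standard food alongside as the reference, and track them as before. Intact protein adds little osmotic pressure, so sugar, substrate and water stress stay nearly constant. Dye in both solutions would confirm that the larvae ingest them.

If protein restores speed and turning towards fed values, she has a protein-dependent behaviour worth mapping. If it is eaten without effect, another feature of the treatment is the likelier cause. Either outcome is plausible, which is why this is clearly the experiment to do first.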